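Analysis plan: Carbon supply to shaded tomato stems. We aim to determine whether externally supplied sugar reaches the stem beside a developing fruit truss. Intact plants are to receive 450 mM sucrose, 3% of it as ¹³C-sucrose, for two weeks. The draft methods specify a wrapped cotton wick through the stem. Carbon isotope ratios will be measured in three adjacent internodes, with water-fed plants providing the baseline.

Low enrichment after wick feeding would be uninterpretable, because sugar at 300 mM or more can crystallize even on wrapped cotton. We will therefore keep the concentration and change the route. The nearest leaf will be cut back to two basal leaflets, and its central stalk immediately immersed, kept submerged, and shortened by 0.5 cm after one week.

We will compare δ¹³C (‰) = (R/0.0112372 − 1) × 1000, where R is ¹³C:¹²C, with identically cut, water-fed plants. Because this method comes from rose, a pilot will first check tomato uptake across both weeks.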